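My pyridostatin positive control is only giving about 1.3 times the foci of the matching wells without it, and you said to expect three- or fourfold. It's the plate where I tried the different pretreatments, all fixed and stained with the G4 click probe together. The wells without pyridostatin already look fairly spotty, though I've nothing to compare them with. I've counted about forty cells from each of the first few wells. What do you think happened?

My best bet is that your baseline is raised, leaving pyridostatin little room to add more. The pretreatments or their solvent could do that, so the first few wells may not represent the plate. Some foci are normal in untreated cells, though.

First, compare wells with and without pyridostatin that had no pretreatment, if you have them. Count at least 200 nuclei each with identical, unsaturated settings, since forty gives only a rough estimate.

- If that pair gives three- or fourfold, the assay worked and the pretreatments are changing the baseline or response. Compare absolute foci per nucleus as well as ratios.
- If the wells you counted had PhpC, 1.3-fold could be real suppression. Although a destabilizer, it may itself raise azMultiTASQ foci in pre-extracted, fixed cells, mainly in the cytoplasm, so count that separately. Check that pyridostatin adds fewer foci over PhpC alone than over vehicle, since a higher baseline shrinks ratios anyway.
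- If every well is spotty, suspect staining background, especially with spots outside cells. Run a click reaction without probe. If that is spotty, spin the dye stock, use less and wash longer. If it is clean, titrate the probe down.
- If pyridostatin nuclei look brighter but score similarly, you may be counting noise or merging foci. Reset one threshold for the plate and check total nuclear intensity.
- If staining and counting hold up but the response is weak even without pretreatment, try fresh pyridostatin and recheck the dose and timing.

Before repeating everything, run a small plate with untreated, vehicle, pyridostatin and no-probe wells, plus each pretreatment alone, keeping total DMSO below 0.5%. That supplies the baseline you're missing.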